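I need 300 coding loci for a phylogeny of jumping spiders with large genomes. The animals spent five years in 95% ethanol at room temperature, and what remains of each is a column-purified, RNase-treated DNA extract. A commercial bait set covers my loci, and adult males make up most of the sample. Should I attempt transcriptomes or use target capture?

Genome size is the obvious concern, but your baits will concentrate the reads on the loci you need.

This resembles cases where a direct measurement is abandoned too soon after rough handling. Protease-digested brain sections, for example, can still be restained with antibodies, possibly because some binding sites persist. Likewise, whole spiders stored in 95% ethanol can yield thousands of genes from RNA, probably because dehydration slows its decay.

Such recoveries require some of the target to remain in the sample. Your extracts were purified for DNA and digested with RNase, and you have no tissue to return to, so choosing capture forfeits nothing.

Go ahead with it. Quantify the DNA, prepare indexed libraries, hybridize them to the baits, and sequence and assemble your 300 loci as usual.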